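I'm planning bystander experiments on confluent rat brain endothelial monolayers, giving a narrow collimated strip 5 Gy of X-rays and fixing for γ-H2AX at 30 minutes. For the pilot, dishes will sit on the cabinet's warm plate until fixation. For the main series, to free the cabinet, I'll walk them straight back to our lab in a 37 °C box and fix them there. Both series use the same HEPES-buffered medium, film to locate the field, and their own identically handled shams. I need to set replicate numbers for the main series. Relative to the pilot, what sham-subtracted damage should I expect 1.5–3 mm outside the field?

Damage outside the strip can come from scattered X-rays, signals passed between touching cells, or factors released into the medium. Scatter is delivered during exposure and should match between series. Temperature and pH are reasonably protected by the warm box and HEPES, and the shams account for general handling stress. Junctional signalling should also survive the walk, although its reach over millimetres within 30 minutes is uncertain.

Released factors are more vulnerable. In still medium, a small molecule diffuses roughly one to two millimetres in half an hour, and a protein less. A resting dish can therefore retain a concentrated band near the strip, with gentle convection extending it into the scoring zone. Carrying the dish immediately after exposure sloshes the medium and dilutes that band into the whole volume. Shams cannot correct for this because they have no irradiated source to disperse. Mixing could deliver more signal to distant cells, but a narrow strip supplies little material relative to the dish volume, so dilution seems the likelier outcome this close to the field.

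The expectation is thus less sham-subtracted damage at 1.5 to 3 mm than in the pilot, possibly little above the scatter contribution. Confidence is moderate, since the reduction depends on how much of the response travels through the medium.

Replicate numbers based on stationary dishes risk leaving the main series underpowered. The best plan is to keep the main dishes undisturbed on the warm plate until fixation too, and only then use the pilot's effect and variance to set numbers.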